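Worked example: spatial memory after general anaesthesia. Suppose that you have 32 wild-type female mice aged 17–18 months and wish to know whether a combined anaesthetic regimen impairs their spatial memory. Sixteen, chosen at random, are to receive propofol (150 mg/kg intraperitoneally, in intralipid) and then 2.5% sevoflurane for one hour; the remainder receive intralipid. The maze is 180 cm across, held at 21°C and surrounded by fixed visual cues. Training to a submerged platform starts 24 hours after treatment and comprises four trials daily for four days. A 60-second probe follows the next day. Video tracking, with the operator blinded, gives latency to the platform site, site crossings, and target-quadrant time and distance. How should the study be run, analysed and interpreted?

I am following a memory that must be acquired, retained and then expressed through swimming, so I first wonder whether residual sedation could distort that last step. Slower swimming would lengthen latency and reduce crossings. However, sevoflurane is rapidly exhaled and propofol's hypnotic effect ends within hours, even allowing for age and intraperitoneal dosing. Training starts at 24 hours and the probe falls about five days after treatment. Substantial slowing by then is unlikely, tracking supplies speed anyway, and quadrant preference depends little on it.

Further back, I consider whether the anaesthetic hour could add cold or hypoxic injury. This is a deep regimen for old mice, so I would maintain body temperature near 37°C, supply oxygen, monitor breathing and saturation, and record any losses. With that ordinary support, I would not expect injury to dominate.

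Finally, a large pool at 21°C could tire or chill old mice enough to hide a difference. Both groups share this burden, and 60-second trial limits, drying and warm rests should keep it modest. Improving control performance and a probe preference above 25% would confirm that the task worked.

I would run the study as planned, with matched injection volumes, a fixed platform, varied starts and interleaved groups, removing the platform for the probe. I would analyse training latency and path length with a mixed model of treatment and day, treating the mouse as the unit. Target-quadrant time would be my primary probe outcome, reported as a group difference with its confidence interval, supported by percentage quadrant distance, latency and a count model for crossings. Weaker target preference with similar speed would indicate that the combined regimen impairs spatial learning or memory in aged females. Because treatment precedes training, poorer acquisition would prevent me from attributing this specifically to retention.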